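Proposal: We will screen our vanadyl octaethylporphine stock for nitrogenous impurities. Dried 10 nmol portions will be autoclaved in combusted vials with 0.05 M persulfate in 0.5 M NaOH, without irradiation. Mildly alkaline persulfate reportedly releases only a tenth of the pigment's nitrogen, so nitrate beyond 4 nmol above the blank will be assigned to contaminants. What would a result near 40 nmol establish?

Review: This screen relies on a compound surviving one reagent because it survives another. Resistance depends on conditions, and when those change, material assumed to be inert can supply the signal attributed to something else. Here you would count pigment nitrogen as about 36 nmol of contamination, and might discard a good stock.

Your strongly alkaline recipe converts nearly all the nitrogen in this dried porphyrin without ultraviolet treatment. The reported resistance probably arises from inadequate base, since 0.05 M persulfate consumes about 0.1 M hydroxide as it decomposes. With four nitrogens per molecule, 40 nmol is just what pure pigment should give.

Please recalculate for complete conversion, dividing blank-corrected nitrate by four times the moles of pigment. Only a ratio reproducibly above one would suggest extra nitrogen, and you should assess purity separately by chromatography.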